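DNA-binding selections are meant to discover which sequences a protein recognises. Human zinc-finger proteins prepared for them often show good tag fluorescence and the expected band on a blot, yet yield no sequence motif. Nobody knows why. The general point is that a preliminary check can look identical in successes and failures.

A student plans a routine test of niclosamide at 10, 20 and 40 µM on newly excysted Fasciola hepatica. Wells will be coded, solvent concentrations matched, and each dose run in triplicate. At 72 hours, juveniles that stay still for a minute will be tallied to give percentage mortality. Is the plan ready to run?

Notice that the thing tallied is easier to achieve than the thing reported. Successes are then overcounted, because failures pass the check too.

| Part | Protein selection | Fluke test |
|---|---|---|
| Easy sign | Glow and band | Stillness |
| Real goal | Binding motif | Death |
| False success | Present, but no motif | Paralysed, but alive |

The match is one of logic, not mechanism. At these doses, niclosamide leaves many motionless juveniles alive, so mortality would be overstated.

The plan needs another step, since even total immobility, far above the motility IC50, gives no estimate of killing.

- Label the tally as motility inhibition.
- Wash the same flukes three times in warm phosphate-buffered saline.
- Stain for 20 minutes at 37°C in darkness with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL).
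- Base mortality on animals that are red without green, and list doubtful ones separately.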